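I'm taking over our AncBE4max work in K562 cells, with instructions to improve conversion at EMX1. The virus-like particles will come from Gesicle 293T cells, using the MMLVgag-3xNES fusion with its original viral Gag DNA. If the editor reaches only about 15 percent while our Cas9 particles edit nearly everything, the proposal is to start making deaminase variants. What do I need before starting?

An editing percentage reflects both how much enzyme arrives and how well it works. In this setup, native Gag coding sequence holds down editor supply, however well Cas9 performs. So I need a blot for editor and p30 beside Cas9 particles made in parallel. Low p30 means fixing production, while similar content means testing the editor and guide by plasmid. If editor per p30 is low, I'll human-codon-optimize only the fusion's Gag, expecting roughly double the content, and keep the native construct as my control. The variants can wait until I've measured supply.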